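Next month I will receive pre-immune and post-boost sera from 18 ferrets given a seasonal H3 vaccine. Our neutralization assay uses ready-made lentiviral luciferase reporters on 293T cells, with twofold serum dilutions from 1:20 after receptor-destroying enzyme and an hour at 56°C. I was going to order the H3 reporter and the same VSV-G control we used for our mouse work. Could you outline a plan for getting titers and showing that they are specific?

Order a control bearing RdPro, a modified envelope from the feline endogenous retrovirus RD114, and make it your first candidate. Sera from ferrets can neutralize VSV-G without any VSV exposure, and your enzyme and heat treatment may not prevent this. A control that behaved well with mice could therefore make good samples look nonspecific.

1. Run a pilot with RdPro and VSV-G on several pre-immune and post-boost pairs. Match the cells, backbone and serum treatment to the main assay, and cover every dilution, especially 1:20. The evidence here is slight, and the strength and frequency of the inhibition are unknown, so RdPro needs checking too.
2. Include background wells and replicate no-serum wells for each reporter. Work out its percent infectivity separately as 100 × (signal with serum − background) / (signal without serum − background).
3. Accept a control that remains close to 100% with no dependence on serum dose, taking your tolerance from the spread of the no-serum replicates. Be prepared for VSV-G to drop in the strongest serum and recover further along the series.
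4. Write your expected curves and acceptance criteria once the pilot is finished.
5. Run all 18 pairs against H3 and the accepted control. Report the reciprocal dilution that reduces H3 infectivity to 50%.
6. Read the controls together. If VSV-G drops while RdPro is level and the pre-immune serum spares H3, the titer stands. If both controls drop, look for cytotoxicity or general inhibition. If pre-immune serum blocks H3, look for residual inhibitors or earlier influenza exposure.
7. If you cannot obtain RdPro and VSV-G is inhibited, normalize to no-serum wells and judge specificity from each animal's pre-immune sample. Dividing by the reduced VSV-G signal would understate neutralization.

Repeat the pilot whenever the source or treatment of the sera changes.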